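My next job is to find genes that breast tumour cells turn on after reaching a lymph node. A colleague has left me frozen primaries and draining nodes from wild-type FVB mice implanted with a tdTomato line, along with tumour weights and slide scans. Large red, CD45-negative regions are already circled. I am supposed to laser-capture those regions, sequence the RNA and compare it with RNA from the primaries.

Before capturing anything, I need to stain guide sections for CD21/35 and IgD and overlay the circles. In mice with intact immunity, follicular dendritic cells hold tumour-derived tdTomato whether or not metastasis has occurred. They form large CD45-negative networks, which fit my colleague's description perfectly. If I cut those out, my "metastasis genes" could simply be follicle genes such as Cr2 and Cxcl13.

I will drop every region where red strands follow a CD21/35-bright network within an IgD-outlined follicle. CD169 and LYVE-1 on neighbouring sections will help me avoid sinus macrophages carrying red debris. What remains qualifies only if it contains intact, nucleated cells filled with reporter and free of these markers, confirmed by confocal stacks near follicles. Podoplanin cannot settle it, since metastatic cells may express that too.

I will use the recorded weights to choose mice with similarly sized primaries. This deposition is documented in only one mammary model, so I will measure how much circled area it explains here. Some nodes may have nothing to capture.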